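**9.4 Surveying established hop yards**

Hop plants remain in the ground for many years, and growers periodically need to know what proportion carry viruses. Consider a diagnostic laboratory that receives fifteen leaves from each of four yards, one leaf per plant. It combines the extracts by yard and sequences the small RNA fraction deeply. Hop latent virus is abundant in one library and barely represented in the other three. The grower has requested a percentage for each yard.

These libraries cannot supply percentages. Viral small RNAs are products of host silencing, whose activity varies, so even a wholly infected sample may yield almost none. Scaling down the abundant signal to a single plant therefore gives a false assurance of sensitivity.

Reserve a portion of every extract before combining them. Screen all four pools by controlled RT-PCR regardless of read counts, verify the products by sequencing, and assay all fifteen members of each confirmed pool. Calculate prevalence as 100 × positive plants ÷ plants tested, and attach a binomial interval. A yard examined only by sequencing has undetermined prevalence.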